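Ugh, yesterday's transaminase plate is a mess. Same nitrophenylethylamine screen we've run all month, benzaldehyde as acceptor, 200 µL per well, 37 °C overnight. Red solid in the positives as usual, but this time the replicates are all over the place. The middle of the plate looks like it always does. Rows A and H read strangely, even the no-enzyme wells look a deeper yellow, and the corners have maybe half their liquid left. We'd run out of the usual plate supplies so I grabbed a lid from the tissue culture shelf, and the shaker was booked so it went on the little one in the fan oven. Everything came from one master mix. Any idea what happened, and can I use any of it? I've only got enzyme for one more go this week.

That's evaporation. Tissue culture lids are vented, and the fan oven dried the edges, concentrating even your blanks.

Discard rows A and H and columns 1 and 12. Keep inner wells whose volumes, controls and replicates look normal, checking the next ring in carefully. Red edge wells are only tentative positives, and topping up won't rescue them because they reacted at different concentrations.

Spend the remaining enzyme on samples left without good replicates, plus controls. Borrow a proper adhesive or heat seal, use the inner 60 wells with water around them, and book your usual shaker. Capped tubes will do if seals are unavailable. If you're stuck with the oven, put the sealed plate in a closed box with damp towels, and test it overnight with water first.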